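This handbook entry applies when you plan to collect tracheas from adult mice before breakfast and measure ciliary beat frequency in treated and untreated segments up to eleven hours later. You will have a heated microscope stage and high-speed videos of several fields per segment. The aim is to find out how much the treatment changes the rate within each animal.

1. **Make the bath from 8.77 g NaCl and 0.309 g KCl per liter (150 mM and 4.15 mM).** Never omit the potassium, because beating ceases within six hours in warm plain saline. Serum-supplemented medium brings extra cost and undefined components that this measurement does not need.

2. **Add 1.80 g anhydrous D-glucose per liter (10 mM) for any session over two hours.** Without it, the beat is slower by hour six. With it, frequency lasts twelve hours, much as in complete medium. It probably serves as fuel, although that is unproven. Support for this step is preliminary and extends to frequency only.

3. **Use the same solution for dissection.** Cold plain saline immediately silences roughly 40% of beating cells.

4. **Store and image at 37.5 °C without added CO₂, using about 100 µL for imaging.** A small, static bath needs no added calcium, magnesium or buffer. The tissue might provide them, so avoid perfusion, large volumes and heavy washing.

5. **Record untreated tissue from the same mouse at each time point.** Frequency rises about a third over six to twelve hours, as it also does in complete medium, for unknown reasons. A morning baseline would make an inactive treatment look stimulating.

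6. **Count beating cells, and follow 1 µm beads for ten seconds at 30 frames per second.** Isolated survivors on damaged tissue can beat at a normal rate while moving no fluid. Take flow measurements early, as flow slows by twelve hours even in warm complete medium.

7. **Verify other uses first.** For drug responses, repeated imaging or longer days, divide several tracheas between this bath and L-15 with 10% fetal bovine serum. Compare frequency, beating cells, flow and your readout before and after a whole session. Keep the bath if both remain healthy and match, and switch if it is consistently worse.

8. **Change solutions when the job requires it.** Refrigeration for six to twelve hours calls for L-15 with serum, and growing epithelium needs complete medium. Defined calcium or controlled pH requires a buffered solution with specified calcium. Otherwise, use the warm bath above.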